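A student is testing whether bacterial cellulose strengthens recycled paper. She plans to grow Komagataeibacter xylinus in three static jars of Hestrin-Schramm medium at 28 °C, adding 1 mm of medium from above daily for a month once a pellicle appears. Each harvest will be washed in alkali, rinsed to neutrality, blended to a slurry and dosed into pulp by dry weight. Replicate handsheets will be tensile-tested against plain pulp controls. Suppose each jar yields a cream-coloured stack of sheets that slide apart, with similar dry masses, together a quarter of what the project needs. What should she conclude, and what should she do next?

Sheets that slide apart are the likely result of feeding from above. Cellulose forms mainly where cells meet air, so an addition that covers the pellicle can start a new layer, only weakly attached to the last. That would matter for an intact membrane, but this material will be blended and dosed by dry weight. Cream is also a normal colour before washing, and similar yields in all three jars make sporadic contamination or a takeover by non-producing mutants unlikely.

The real difficulty is quantity. Oxygen reaches only a thin zone of a static culture, so deeper medium in the same jars would probably add little. Heavier feeding could help if sugar is running short, but it also submerges the active cells, while extra glucose risks acidifying the culture through gluconic acid. Neither is a dependable route to four times the mass. Longer culture would at best add material at about the present rate, requiring three more months, and shaking could favour cells that make no cellulose. More surface, fed to the same depth, increases oxygen and sugar supply together and should raise output roughly in proportion.

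She should conclude that the culture works and was simply too small, and that nothing has yet been learned about paper strength. The missing three quarters calls for nine more identical jars for a month, or covered trays with the same total area, still fed 1 mm daily. The first harvest can be washed, refrigerated wet and pooled with the second before the handsheets are made as planned.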